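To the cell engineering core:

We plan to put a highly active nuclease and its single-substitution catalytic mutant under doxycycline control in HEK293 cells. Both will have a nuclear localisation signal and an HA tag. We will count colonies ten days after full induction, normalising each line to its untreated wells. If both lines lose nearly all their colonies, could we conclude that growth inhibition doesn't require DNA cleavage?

Thanks for sending this. Your argument treats an uninduced gene and a slightly altered protein as equivalent to absence. Such measures often only reduce activity, and what survives can suffice when the protein is plentiful or the cell is sensitive. In flies, an accepted null of the receptor Draper retains some protein and largely supports neuronal pruning, so the receptor looks less necessary than a true null shows it to be.

We suspect the same risk here. Abundant mutant might cut enough DNA to stop growth, while background wild type might deplete the wells you divide by. You would wrongly discount cleavage and normalise away the evidence for it.

So no, equal inhibition would be inconclusive. In yeast, potent Rho-modifying glycosyltransferases can inhibit on repressing glucose, probably through promoter leak, while their mutants inhibit only on galactose. The repressed comparison is then the informative one. To check your system, plate equal numbers from independently made lines, include empty vector, and compare raw colony counts without doxycycline first. Then titrate the inducer, confirm that the mutant is made, and look for a level where it permits growth and wild type doesn't.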